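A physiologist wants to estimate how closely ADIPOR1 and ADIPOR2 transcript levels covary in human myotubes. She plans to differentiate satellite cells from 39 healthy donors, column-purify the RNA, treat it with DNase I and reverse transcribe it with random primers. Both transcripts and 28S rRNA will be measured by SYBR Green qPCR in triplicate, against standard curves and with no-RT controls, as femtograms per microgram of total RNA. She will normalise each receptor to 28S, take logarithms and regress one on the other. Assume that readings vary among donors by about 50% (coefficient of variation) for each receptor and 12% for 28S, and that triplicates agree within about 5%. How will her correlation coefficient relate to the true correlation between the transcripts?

Dividing both receptors by the same 28S reading can create correlation, so its size matters. On the natural log scale, each receptor's variance is about 0.22, and that of 28S about 0.014. Even if all the 28S variation were independent noise, a true correlation of zero would become roughly 0.014/0.234, or 0.06, and 0.5 would become about 0.53. Where 28S tracks real differences in input or reverse transcription, normalising removes shared error instead. Triplicate noise weakens the correlation by about 1% at most. These effects are small beside sampling uncertainty with 39 donors, roughly ±0.25 at a correlation of 0.5.

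Her coefficient should therefore estimate the true correlation fairly, with at most a slight upward bias.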